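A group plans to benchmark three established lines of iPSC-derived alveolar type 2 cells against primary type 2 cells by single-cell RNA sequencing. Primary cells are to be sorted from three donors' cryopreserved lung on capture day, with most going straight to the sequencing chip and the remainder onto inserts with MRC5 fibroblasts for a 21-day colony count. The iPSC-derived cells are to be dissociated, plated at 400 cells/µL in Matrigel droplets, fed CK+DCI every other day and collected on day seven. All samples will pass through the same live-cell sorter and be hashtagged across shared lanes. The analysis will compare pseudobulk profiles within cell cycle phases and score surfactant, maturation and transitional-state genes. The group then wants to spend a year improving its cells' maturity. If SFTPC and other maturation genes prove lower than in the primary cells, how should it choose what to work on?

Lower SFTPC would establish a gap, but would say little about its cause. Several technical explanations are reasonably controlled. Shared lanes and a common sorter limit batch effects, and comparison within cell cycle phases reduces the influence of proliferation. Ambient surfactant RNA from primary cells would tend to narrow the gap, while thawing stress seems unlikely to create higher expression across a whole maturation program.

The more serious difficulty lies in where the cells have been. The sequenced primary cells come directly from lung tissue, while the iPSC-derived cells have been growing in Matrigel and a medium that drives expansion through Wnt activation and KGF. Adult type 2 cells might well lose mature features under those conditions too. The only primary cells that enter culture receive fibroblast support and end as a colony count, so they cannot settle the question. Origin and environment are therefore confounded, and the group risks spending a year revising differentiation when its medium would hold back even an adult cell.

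That risk affects the order of the work, so the useful question is what the planned data can already establish. Tracing each sample to the chip, the primary cells arrive uncultured and the derived cells arrive from their usual feeder-free droplets. Neither has met the fibroblasts used for the colony count. The comparison thus gives a fair account of how far the current cultures are from adult cells, even though it cannot say why.

The group should go ahead and choose its targets by size and consistency, favoring whole maturation programs that are reduced across all three lines within the same cell cycle phase. A weakness in just one line is a poorer basis for a year's effort. To avoid blaming differentiation prematurely, it should first try adjustments to the medium, such as reducing Wnt stimulation, and see which of the shared deficits narrow while type 2 identity is retained. Those that resist become the candidates for work on differentiation.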